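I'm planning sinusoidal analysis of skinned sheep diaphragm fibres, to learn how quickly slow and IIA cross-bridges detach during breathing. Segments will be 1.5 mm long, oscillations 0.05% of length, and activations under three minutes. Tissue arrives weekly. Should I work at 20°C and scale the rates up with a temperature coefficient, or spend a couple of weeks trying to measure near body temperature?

Your first option accepts an extrapolation to avoid a condition presumed intolerable. Before paying that price, ask how the intolerance was established. A breaking point observed with one kind of grip and loading needn't hold for another, because the apparatus contributes to the breaking.

Here the presumption is that warmth ruins fast fibres, though your loading is very mild. If it's wrong, you'll have traded a direct measurement for a coefficient that may vary with fibre type and temperature range, distorting the very comparison you want.

I'd spend the two weeks. In human muscle, properly prepared slow and IIA fibres both last about three minutes fully activated at 37°C, with roughly one in twenty excluded. The fast fibres' bad name probably reflects attachment and imposed length changes as well as heat. Sheep diaphragm may behave likewise, but only a pilot will tell.

Fix both ends in glutaraldehyde and clip onto the fixed tissue. Give one maximal activation at 15°C, relax, restore sarcomere length, and warm over 1–2 minutes while relaxed. Keep your small amplitude. Count poor fits and tension losses above 10% separately for each type, then divide your target number by the fraction that passes.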